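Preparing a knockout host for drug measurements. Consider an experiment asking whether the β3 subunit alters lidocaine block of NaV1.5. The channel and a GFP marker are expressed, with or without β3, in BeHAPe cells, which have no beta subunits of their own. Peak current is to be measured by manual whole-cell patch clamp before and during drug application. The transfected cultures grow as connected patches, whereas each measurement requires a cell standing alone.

Most workers would triturate in fresh medium, but both shear and fresh medium make BeHAPe cells bleb, which can prevent sealing. Instead, use conditioned medium, collected a week after a culture reaches confluence and filtered at 0.22 µm. The day before recording, lift the cells with Versene, wash and resuspend them in this medium, and disperse them through 10 µm mesh with minimal pipetting. Plate sparsely in the same medium. Finish each dish, including lidocaine application, within about 30 minutes in bath solution. Support is qualitative, so inspect membranes before patching.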